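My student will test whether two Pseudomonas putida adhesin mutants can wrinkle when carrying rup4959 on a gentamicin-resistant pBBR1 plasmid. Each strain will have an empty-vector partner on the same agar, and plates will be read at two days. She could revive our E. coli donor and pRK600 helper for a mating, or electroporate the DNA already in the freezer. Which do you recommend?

One might worry that gentamicin or the backbone alters colony texture, but the empty-vector partners cover that. They cannot tell you whether the insert survives the journey. When a method yields resistant cells without guaranteeing functional cargo, a missing phenotype may belong to the DNA as easily as to the strain.

According to limited evidence, electroporation rearranges just this kind of plasmid and conjugation spares it. The reason is unknown. Your student could get smooth colonies through loss of the cyclase, and conclude that wrinkling depends on an adhesin.

Have her revive the donor and helper. She should mix 0.75 mL of each with the same volume of recipient, wash, and mate on a filter overnight at 30°C, then select on gentamicin plus 100 µg/mL nitrofurantoin. She needs at least 50 exconjugants scored per strain. Before blaming an adhesin for smoothness, she should confirm the recovered plasmid's structure, cure and remate the strain, score 50 again, and complement the mutation.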